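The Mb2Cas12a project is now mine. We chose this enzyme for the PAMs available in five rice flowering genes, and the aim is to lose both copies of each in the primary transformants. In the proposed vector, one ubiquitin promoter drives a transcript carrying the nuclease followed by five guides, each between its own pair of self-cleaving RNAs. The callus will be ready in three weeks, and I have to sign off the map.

The guides share a transcript with the nuclease. In rice, that arrangement tends to leave half or more of the lines incomplete, even with individual ribozymes. Moving to a separately driven compact array would not fix it, although Cas12a can process one. I need both features together, so I will give the guides their own strong Pol II promoter and keep hammerhead and HDV ribozymes around every crRNA. Evidence is limited and labs disagree, so I will compare both maps with identical spacers, counting fully biallelic plants among at least 30 lines apiece.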